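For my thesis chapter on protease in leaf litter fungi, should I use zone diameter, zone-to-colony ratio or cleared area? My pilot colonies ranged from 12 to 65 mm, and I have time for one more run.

I'd use zone diameter, always recorded with colony diameter, and compare isolates at a similar colony size. Across 12 to 65 mm, none of the three is fair by itself: diameter and area mostly reward fast growth, while the ratio flatters small colonies.

For your last run:

- Use one batch of medium, 20 ml per plate, with one central 5 mm plug and at least three plates per isolate.
- Photograph the undersides daily with a ruler, and measure colony and zone along two perpendicular lines. You can then calculate any index an examiner asks for.
- Take the main reading when each colony is nearest a common size, say 25 to 30 mm, and note the day. Start the slow isolates first.
- Report halo width, which is half the difference between the diameters, alongside growth rate, since slow growers have had longer to clear the agar.
- Score clearing confined beneath the colony separately from negatives, because fast growers can overrun their halos. After the main reading, a week at 4 °C may reveal these by stalling growth while the enzyme keeps working. Mark the colony edges first, since this won't suit litter fungi that keep spreading in the cold, and report those readings separately.

If you must read on one day, analyse zone diameter with colony diameter as a covariate. Add the ratio for comparison with published screens, and use area only for irregular zones.

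Present the results as a semiquantitative screen. To claim that one isolate makes more enzyme than another, you'd want an azocasein assay on filtrates, normalised to dry biomass.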